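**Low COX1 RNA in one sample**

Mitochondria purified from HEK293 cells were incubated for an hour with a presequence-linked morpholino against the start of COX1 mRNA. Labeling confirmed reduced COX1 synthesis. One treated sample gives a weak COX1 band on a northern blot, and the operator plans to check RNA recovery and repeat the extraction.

Reporting morpholino-induced depletion would probably mistake sample loss for biology. In intact cultured human cells, a translation-blocking morpholino can sharply lower COX1 mRNA without cleaving it, although labs' results on translation inhibition are mixed and need checking locally. This incubation used purified mitochondria, where silencing leaves mRNA levels unchanged.

Proceed with the ordinary checks. Inspect RNA integrity, compare loading, and reprobe for untargeted mitochondrial transcripts. If the sample is degraded or underloaded, repeat the extraction with equal amounts of mitochondria. The labeling remains your evidence of silencing.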